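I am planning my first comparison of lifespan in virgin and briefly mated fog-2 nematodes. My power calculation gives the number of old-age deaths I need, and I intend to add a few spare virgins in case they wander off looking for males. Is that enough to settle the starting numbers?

No. Divide the required deaths by 0.40–0.45 for both groups, then allow separately for failed matings. Wandering removes very few virgins, but vulval rupture can remove over half. Mating nearly abolishes rupture, yet even 24 hours with males can cost half the group through internal hatching.

Laboratories report mixed results, so check these fractions in a pilot followed to the last death, recording why each animal is lost. Since each group loses a different half, also compare lifespans with rupture and hatching counted as deaths.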